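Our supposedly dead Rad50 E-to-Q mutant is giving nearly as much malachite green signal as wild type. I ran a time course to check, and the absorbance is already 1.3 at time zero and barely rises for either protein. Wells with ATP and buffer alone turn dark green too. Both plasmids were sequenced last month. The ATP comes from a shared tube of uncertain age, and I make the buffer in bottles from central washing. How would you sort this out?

You almost certainly have free phosphate in your reagents, so this says nothing about the mutant yet. At 1.3 the assay is near its ceiling, which would hide real activity. The old ATP is the likeliest source, followed by detergent residue in the bottles.

One plate will tell you which. Add malachite green to ultrapure water, your current buffer, buffer made in new plastic, and old and fresh ATP in water at the assay concentration. Include phosphate standards from 0 to 50 µM and each protein alone. If even water turns green, replace the water or the reagent.

Make new 100 mM ATP from high-purity powder, neutralize it and freeze single-use aliquots. Keep the pH electrode out of your stocks, since pH 7 calibration buffer is usually phosphate. The acidic reagent also hydrolyzes ATP, so read at a fixed time, and add citrate after a minute if your reagent is homemade. Aim for a blank below about 0.3.

Then repeat with 0.5 mM ATP, 5 mM magnesium and 1 to 2 µM protein over an hour, subtracting a no-enzyme blank at each point. Rad50 is slow, so include Mre11 and linear DNA if you can. If the mutant still shows a real slope, suspect a copurifying ATPase. If the blank stays high, switch to an NADH-coupled assay, which ignores phosphate.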